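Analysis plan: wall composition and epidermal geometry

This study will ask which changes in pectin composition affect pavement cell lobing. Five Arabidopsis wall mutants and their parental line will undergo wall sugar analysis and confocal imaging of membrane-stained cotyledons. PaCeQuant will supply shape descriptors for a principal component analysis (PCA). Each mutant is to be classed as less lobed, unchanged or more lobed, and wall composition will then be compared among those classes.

Any mutant that resembles the parental line should be remeasured from hand-drawn outlines before entering the unchanged class. Compared with semi-manual sampling, PaCeQuant often gives lower areas and higher circularity and solidity, and a more-lobed mutant can cluster with wild type in the PCA. Misclassifying it would make a relevant wall alteration appear unrelated to shape. No constant multiplier will be applied, as the two methods relate nonlinearly.

Sampling. We will collect three biological replicates, each providing at least 60 cells from at least seven plants per genotype. Working on coded copies of the same images, including the parental controls, an analyst will draw one diagonal per field and outline all in-focus cells that meet it.

Testing. Area, circularity (4π × area / perimeter²) and solidity (area / convex hull area) will each be compared with the parental line, with plants as replicates. Reduced circularity and solidity generally signify greater lobing. The smallest meaningful difference will be fixed before decoding.

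Resolving disagreement. A discrepancy could reflect large, highly lobed cells being omitted or fragmented, but it could also arise from diagonal selection or tracing style, with a modest shift lost in the PCA. To establish which method is more accurate, we will trace all complete cells in a few images per genotype and log those the software misses, splits or draws differently. Both sets will undergo an identical circularity test and PCA on the same parameters. If the automated outlines are defective, our initial attempt at a remedy will use semi-manual area, circularity and solidity, retaining automated lobe number and width only for correctly outlined cells.

Classification. Clear losses of lobing will be accepted from individual automated parameters. A mutant will count as unchanged only when its semi-manual confidence intervals exclude the meaningful difference. Mutants with inconclusive intervals will be withheld from the composition comparison until more plants are measured.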